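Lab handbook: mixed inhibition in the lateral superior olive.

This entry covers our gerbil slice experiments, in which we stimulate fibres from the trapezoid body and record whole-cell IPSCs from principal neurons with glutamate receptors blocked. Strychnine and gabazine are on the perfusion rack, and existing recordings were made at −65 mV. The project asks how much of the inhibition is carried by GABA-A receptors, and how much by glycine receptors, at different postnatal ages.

Obtain a current-voltage curve for each component in every neuron, and compare slopes. The two IPSCs can reverse 10–15 mV apart and up to around 30 mV more negative than calculated ECl, even after dialysis. Percentage block at one voltage can therefore understate a component severalfold.

1. Patch with a caesium internal containing QX-314 to reduce voltage-gated currents.
2. Deliver 800 ms steps from −105 to +15 mV in 10 mV increments, stimulating at about 600 ms so that intrinsic currents can settle. Randomize the order to keep drift from mimicking voltage dependence. Collect four repeats, allowing 10 seconds between trials for recovery.
3. Repeat in strychnine to isolate GABA, then with gabazine added to verify that nothing remains.
4. Fit a cubic polynomial to the surrounding baseline, omitting the roughly 100 ms response, and subtract it. This removes leftover voltage-gated current.
5. Average 4–20 ms after stimulus onset. Keep the stimulus and window fixed and report both, because GABA responses tend to last longer.
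6. Calculate V = command − junction potential − total current × uncompensated series resistance. Strychnine changes the current, so it also changes the voltage error.
7. Fit splines, which allow for rectification. Subtract strychnine from control at matched corrected voltages to obtain glycine.
8. Read both zero crossings. Evidence for separate reversals is limited and varies between labs, so check at every age. Where they coincide, current ratios are adequate.
9. Take both slopes at −60 mV and report g_GABA/(g_GABA + g_gly) per neuron. A slope remains measurable where current is zero, although somatic recording can still undercount distal synapses.
10. Cross-check against the current ratio at +10 to +40 mV. Far from both reversals, its bias should be about a quarter or less, making it a reasonable fallback. Label recordings made only near reversal as current fractions at that voltage.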